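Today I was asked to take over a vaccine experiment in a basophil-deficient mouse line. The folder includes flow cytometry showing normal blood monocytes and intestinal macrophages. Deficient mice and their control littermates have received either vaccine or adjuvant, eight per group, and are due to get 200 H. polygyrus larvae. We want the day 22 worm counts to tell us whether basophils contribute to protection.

Can I expect all four groups to last? Fatal gut bleeding at larval emergence, around days 7–9, is a concern when monocytes or macrophages are impaired, as in unvaccinated CCR2 knockouts. This line lacks basophils and has both of those populations intact, so I have no reason to add an early harvest or change the comparison.

I'll keep the standard design with routine welfare checks. On day 22 I'll count worms, calculate each genotype's protection as 1 − (vaccinated mean / its own adjuvant mean), and test the genotype-by-vaccination interaction.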